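A protein biochemist naturally assumes that if capturing A brings down B, capturing B will bring down A. In membrane complexes it often doesn't, possibly because tags are inaccessible, and enforcing that expectation removes real subunits.

A molecular ecologist may equally assume that root DNA with poor absorbance ratios won't amplify. Soil-kit extracts can work regardless, because absorbing ultraviolet light and inhibiting polymerase are different properties. Both turn a reassuring sign into a necessary one.

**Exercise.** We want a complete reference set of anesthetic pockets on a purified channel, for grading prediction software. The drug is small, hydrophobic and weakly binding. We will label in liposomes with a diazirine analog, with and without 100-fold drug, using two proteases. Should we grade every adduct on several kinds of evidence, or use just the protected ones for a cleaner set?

**Solution.** Protection is the reassuring sign here. Making it necessary could omit real pockets and penalize software for finding them. A true site can resist that excess, perhaps because both molecules fit, although the frequency is unknown.

Grade every adduct. Titrate the probe from 3 to 100 μM and favor early saturation. Give protected sites highest confidence. Mark unprotected ones unresolved, scoring them neither right nor wrong until experimental structures or mutagenesis support a pocket. When matching predictions to labels, allow one or two helical turns, roughly 5–11 Å.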